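A layer can stick well enough to be prepared and still come away in the next liquid it meets. Chemists run into this when studying how ionic liquids wet thin carbon films. The film starts out complete, but a large dose of liquid can lift it. The droplets then rest on exposed support, and the measurement no longer describes carbon.

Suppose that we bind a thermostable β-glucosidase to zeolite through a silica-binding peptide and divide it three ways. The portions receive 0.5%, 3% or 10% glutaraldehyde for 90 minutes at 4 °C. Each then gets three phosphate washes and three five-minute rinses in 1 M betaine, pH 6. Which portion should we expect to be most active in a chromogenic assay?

Notice that we measure only after the coating has met a new liquid. The enzyme is our carbon film, zeolite our support, and betaine the liquid that lifts it. If you picked 0.5% as the gentlest treatment, you assumed that the enzyme stays. But the peptide lets go, and only proteins linked into a network remain. The carbon chemist can lower the liquid dose, whereas we can strengthen the layer.

How much that takes is a fact about this system. Expect 10% to do best, with 3% about a fifth lower and 0.5% a little over half lower, their missing activity appearing in the rinses. So for short, cold crosslinking, start at 10%, using 40 µL of 25% stock and 60 µL of buffer per 5 mg of zeolite. Verify retention by assaying the betaine eluates alongside those of an uncrosslinked control.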